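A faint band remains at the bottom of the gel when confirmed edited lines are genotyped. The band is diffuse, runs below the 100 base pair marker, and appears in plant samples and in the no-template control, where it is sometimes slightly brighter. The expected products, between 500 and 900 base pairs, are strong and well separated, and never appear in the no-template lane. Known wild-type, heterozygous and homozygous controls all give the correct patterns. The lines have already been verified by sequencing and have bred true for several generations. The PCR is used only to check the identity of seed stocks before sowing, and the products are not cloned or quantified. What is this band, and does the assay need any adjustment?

It is almost certainly primer dimer, and the assay needs no adjustment. A diffuse band below 100 base pairs is typical, and it is often brighter in the no-template control because there is no real target competing for the primers.

Your expected products never appear in that lane, so there is no sign of contamination, and the controls all give the right patterns. The band cannot be confused with products of 500 to 900 base pairs, so carry on checking and sowing your stocks. A line in the protocol saying that it is expected will save the next person wondering.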